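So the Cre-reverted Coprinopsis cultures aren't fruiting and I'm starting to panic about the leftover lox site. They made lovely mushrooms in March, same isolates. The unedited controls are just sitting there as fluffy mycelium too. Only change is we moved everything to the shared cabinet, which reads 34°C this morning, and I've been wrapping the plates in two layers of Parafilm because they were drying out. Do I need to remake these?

No, don't remake them. Your unedited controls have stalled too, and the same isolates fruited in March, so nothing points to the lox site. Assuming this is C. cinerea, 34°C is good for mycelial growth but too warm for fruiting, and double Parafilm adds to the trouble by restricting gas exchange.

- Move them to 25 to 28°C, and check the temperature at shelf level with a separate thermometer.
- Take off the Parafilm. To prevent drying, keep the plates in a loosely covered clear box with damp paper towel, aiming for about 85 to 90% humidity.
- Give them 12 hours of white light and 12 hours of darkness. Check the shared cabinet's lighting, since constant darkness or constant light also prevents normal development.

Start fresh plates today as well, because old or dried cultures may not recover. Use your March medium, poured deep, and grow edited and control strains side by side at 37°C in the dark until they almost reach the edge, usually four to six days. Then shift them to the conditions above.

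You should see hyphal knots within several days and mushrooms about one to two weeks after the shift. If both sets remain fluffy, go back to stored stocks and a fresh batch of medium. The edit only deserves another look if the controls fruit and the reverted lines repeatedly don't.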